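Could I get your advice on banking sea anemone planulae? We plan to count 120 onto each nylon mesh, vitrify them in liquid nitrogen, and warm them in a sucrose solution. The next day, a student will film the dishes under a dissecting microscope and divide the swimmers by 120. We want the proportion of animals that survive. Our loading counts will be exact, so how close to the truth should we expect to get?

An exact loading count secures only the denominator. You are also assuming that each animal comes through a harsh treatment as one object. Wherever broken pieces can live and pass for whole individuals, a tally credits the same individual more than once, and the extras conceal deaths.

Coral larvae apparently do this after vitrification, cracking into pieces that have a normal shape and swim well. For your anemone that is only a suspicion, but if it holds, your percentage will be too high, and you will believe that the bank contains more intact animals than it does. Your student could easily miss it, since a body with a third of the volume is still about 70% as long.

So measure the swimmers before equating them with survivors. At 24 hours, count only those that travel forward and are shaped like untreated planulae of the same batch and age. Photograph about 100 of each, chosen without regard to size, with a stage micrometer, and compare their estimated volumes. Include a cryoprotectant-only group to reveal shrinkage from the solution. If the vitrified group is markedly smaller than both controls, suspect splitting, and report your percentage as an upper bound on whole-animal survival, with the ratio of median volumes beside it.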